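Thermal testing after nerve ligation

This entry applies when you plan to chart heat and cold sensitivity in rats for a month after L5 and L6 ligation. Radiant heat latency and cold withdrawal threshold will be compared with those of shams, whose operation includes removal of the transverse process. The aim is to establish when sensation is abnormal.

1. Test age-matched naive rats at every session. At two weeks, at least some young male Wistar shams respond excessively to strong mechanical stimuli on the operated side while their withdrawal thresholds and weight bearing look ordinary. Findings vary among labs, and whether thermal responses behave similarly is something to check here.

2. Record response intensity to a fixed above-threshold stimulus, within approved cutoffs, before surgery and at each time point. A threshold only tells you where responding begins. Grading from no reaction through withdrawal to licking is worth trying, though it is borrowed from mechanical testing.

3. Score coded footage with the backs masked, because a scar reveals who had surgery.

4. Subtract each rat's baseline and retain negative values, since zeroing them pushes means upward.

5. Choose a margin from naive test-retest variation, because a nonsignificant difference does not demonstrate recovery. Require high scores in ligated rats and a sham-minus-naive confidence interval entirely below that margin.

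6. Wherever either requirement fails, label shams as surgical controls and chart abnormality against the naive rats.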